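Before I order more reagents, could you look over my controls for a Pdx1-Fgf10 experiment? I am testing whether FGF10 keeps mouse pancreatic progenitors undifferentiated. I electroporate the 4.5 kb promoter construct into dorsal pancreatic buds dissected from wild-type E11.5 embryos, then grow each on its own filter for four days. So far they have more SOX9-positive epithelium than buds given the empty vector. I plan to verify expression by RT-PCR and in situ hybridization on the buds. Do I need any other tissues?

No, the buds are enough. Extra organs matter when an embryo carries this construct throughout its body. There, FGF10 can apparently preserve early lung cells that weakly use the Pdx1 promoter, so each lung lobe needs checking. Your DNA enters only after the pancreatic bud has been removed from a wild-type embryo. No other organ receives the construct or the secreted protein.

Continue with your design. Randomly assign buds from each litter to the Fgf10 construct or the empty vector, matching DNA amount, pulse settings and culture time. Add the same fluorescent marker plasmid to both groups to assess delivery.

Use some buds for transgene-specific RT-PCR. Treat the RNA with DNase and include reactions lacking reverse transcriptase, because leftover plasmid amplifies readily. Section the others for in situ hybridization and for SOX9, proliferation and differentiation markers. Score them blind, count each bud as one observation, and repeat across litters. The empty-vector buds are your negatives, and a reproducible difference can be attributed to FGF10 produced within the explant.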